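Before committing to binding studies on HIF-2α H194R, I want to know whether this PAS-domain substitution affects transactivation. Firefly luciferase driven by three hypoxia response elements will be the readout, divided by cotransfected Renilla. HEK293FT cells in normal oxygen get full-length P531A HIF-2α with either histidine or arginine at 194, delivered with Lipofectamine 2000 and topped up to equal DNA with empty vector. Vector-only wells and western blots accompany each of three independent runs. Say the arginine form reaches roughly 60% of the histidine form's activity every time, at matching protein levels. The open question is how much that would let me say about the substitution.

The comparison is between two proteins that differ only at residue 194, so the first consideration is whether their shared P531A background could create the gap. Removing that hydroxylation site stabilizes HIF-2α in normal oxygen, and could in principle change how a second substitution behaves. However, residue 531 lies in the largely disordered oxygen-dependent degradation region, far along the chain from the PAS domains. To manufacture a 40% deficit, it would have to impair the arginine form selectively, and there is no evident route for that. Its main effect is on abundance, which the westerns show to be matched.

A second consideration is overexpression, which could make ARNT or the reporter limiting. Saturation would generally compress a difference between the forms, so it could affect the size of the deficit but is unlikely to invent one. The vector-only wells show how much signal comes from endogenous HIF, which should be small in normal oxygen.

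The result would therefore support the conclusion that H194R reduces HIF-2α transactivation of this reporter by roughly 40%, in the stabilized background and without lowering protein levels. That is a partial loss of function and a sound reason to proceed with binding studies. It would not identify the affected step or fix the size of the effect at endogenous genes in hypoxia. Given the position in the PAS region, dimerization with ARNT is the natural first test, followed by binding of the dimer to the response element.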